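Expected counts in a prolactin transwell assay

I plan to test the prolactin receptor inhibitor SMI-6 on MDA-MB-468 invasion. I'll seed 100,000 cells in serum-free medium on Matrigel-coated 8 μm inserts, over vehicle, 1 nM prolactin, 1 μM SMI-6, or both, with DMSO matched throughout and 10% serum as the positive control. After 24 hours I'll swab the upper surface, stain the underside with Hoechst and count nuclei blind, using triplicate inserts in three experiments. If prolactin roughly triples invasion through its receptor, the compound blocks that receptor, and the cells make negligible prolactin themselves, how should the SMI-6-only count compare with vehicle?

Let's ask what separates the SMI-6 wells from vehicle. Seeding, Matrigel and DMSO are matched. Neither has serum to supply lactogens, and the cells make negligible prolactin, so there is essentially no ligand-driven signal to block. Both should show basal invasion.

What wouldn't cancel is toxicity, because we count arriving nuclei, and fewer living cells would look like less invasion. To halve the count that way, we would need to lose or disable roughly half the cells, and mimicking full reversal of a tripling would take about two thirds. That is a lot to ask of 1 μM over 24 hours, and nothing given suggests it. Slower division would matter little, since these cells multiply only modestly during a day without serum. The SMI-6-only arm is also the control that would expose substantial killing or a general motility defect.

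We should therefore expect the SMI-6-only count to be about the same as vehicle. With vehicle set to 1, prolactin should give roughly 3, SMI-6 alone roughly 1, and the combination near 1 if blockade is complete.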